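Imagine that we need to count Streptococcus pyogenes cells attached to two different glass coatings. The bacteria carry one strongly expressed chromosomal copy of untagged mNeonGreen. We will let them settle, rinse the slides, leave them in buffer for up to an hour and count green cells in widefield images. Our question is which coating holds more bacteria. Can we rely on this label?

Recall that trouble with this reporter comes from ssrA degradation tags. In one strain of this species, the ASV ending makes cells almost invisible, and the LDD ending lets about half the signal disappear within three hours of translation stopping.

Our protein has no tag. Even three hours without synthesis costs it only about a sixth of its fluorescence, and we are waiting an hour at most. A slightly dimmer cell still counts as one cell. We therefore treat the label as stable, apply the same threshold to both coatings and count.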